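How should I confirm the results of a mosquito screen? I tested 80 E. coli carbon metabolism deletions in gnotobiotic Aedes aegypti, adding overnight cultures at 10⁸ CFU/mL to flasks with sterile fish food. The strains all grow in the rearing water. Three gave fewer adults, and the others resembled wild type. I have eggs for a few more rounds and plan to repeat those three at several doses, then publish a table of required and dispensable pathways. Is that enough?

Spend those eggs on rescreening all 80 strains from about 10³ CFU/mL. Your 77 negatives are the weak part of the table. At 10⁸, a mutant can look exactly like wild type even though it would leave a third to a half of larvae short of adulthood from a small inoculum. The likely reason is that larvae digest the added cells, with all the nutrients they acquired in rich medium. Repeating only your hits cannot recover such mutants.

1. Try wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with axenic controls and a known defective mutant if you have one. Adopt the lowest dose at which wild type works reliably.
2. Wash each culture and dilute it serially in sterile water. The volume needed is target density × final volume ÷ stock density. For 50 mL at 10³ CFU/mL, include 500 µL of a 10⁵ CFU/mL dilution. Plate a sample to check.
3. Run the whole panel at that dose with identical food rations. Put new hits through 10⁸ again as a rescue test.
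4. Follow CFU in the water and in washed larvae, including fourth instars. This tells you whether a strain simply failed to grow or colonize.
5. Tally adults, stalled larvae, dead pupae and days to emergence. Fit adulthood with a binomial mixed model, with random effects for experiment and flask.
6. Treat poor development with normal counts as a likely metabolic contribution, and confirm it by complementation. High-dose rescue fits compensation by biomass. Poor development with low counts is unresolved and calls for intermediate doses.

The evidence for masking is narrow, being limited to fatty acid β-oxidation, and neither the mechanism nor the best density is established. Colonization can also differ between setups, so rely on your own pilot and counts. Any strain that cannot multiply in the water is unsuited to a low start.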